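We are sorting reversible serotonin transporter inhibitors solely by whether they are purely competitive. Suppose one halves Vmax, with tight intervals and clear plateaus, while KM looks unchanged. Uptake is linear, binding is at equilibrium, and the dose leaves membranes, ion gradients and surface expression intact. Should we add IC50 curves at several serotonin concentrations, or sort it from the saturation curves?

Cell damage can mimic a loss of capacity, but your intact membranes and gradients dispose of that.

You would be reading mechanism from a seemingly stationary KM, which is often risky. Substrate reshuffles a protein's conformations, and here it enriches an inward-facing form that some inhibitors favour. Noisy KM fits can conceal that preference, along with a severalfold gain in potency at high serotonin.

Your compound may well behave that way, but it would land in the same bin. Pure competition leaves Vmax untouched, whereas noncompetitive, mixed and uncompetitive inhibition all reduce it. Your decision rests entirely on the plateau. Use the saturation curves and record "not purely competitive".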